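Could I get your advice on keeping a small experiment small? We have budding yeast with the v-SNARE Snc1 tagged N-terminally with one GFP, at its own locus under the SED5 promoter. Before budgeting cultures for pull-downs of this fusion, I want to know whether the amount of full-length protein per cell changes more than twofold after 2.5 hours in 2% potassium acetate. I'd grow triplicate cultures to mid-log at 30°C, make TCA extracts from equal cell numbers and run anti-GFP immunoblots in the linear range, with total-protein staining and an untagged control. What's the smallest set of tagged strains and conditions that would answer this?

The size of this experiment depends on whether anything could make a simple before-and-after comparison misleading. One candidate is the SED5 promoter, whose output may change when cells lose nitrogen and glucose in acetate. That would matter if you were asking about native Snc1 regulation, and might justify a second promoter. Your pull-downs will use this exact fusion, though, so any promoter effect is part of the answer you want.

Starvation could also divert GFP-Snc1 from recycling into the vacuole, where the GFP resists digestion. Total fluorescence would then be deceptive, but your blot will readily separate the roughly 40 kDa fusion from free GFP near 27 kDa. TCA limits proteolysis during extraction, and the untagged control identifies unrelated bands. Protease or trafficking mutants would only explain a loss, which you don't need to do for budgeting.

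Normalisation deserves a thought because starved cells can finish dividing, stay small and lose bulk protein. Loading equal cell numbers, counted at each harvest, already matches your question. The total-protein stain will expose a poor extraction or transfer, while a modest, consistent difference between conditions may be biological, so the result stays expressed per cell.

Finally, you could keep a parallel culture in growth medium for the same 2.5 hours. It would help attribute a change specifically to acetate, but it would also be denser, and your practical baseline is the mid-log culture you would otherwise harvest. Sampling each flask before the shift provides that baseline and pairs the measurements.

I'd use your one tagged strain in two conditions, mid-log immediately before the shift and 2.5 hours after washing into 2% potassium acetate. Three independent cultures give six extracts, and one untagged extract brings it to seven sample lanes on a single gel. Compare the full-length band within each pair. I'm confident this will reveal a change well beyond twofold, and a borderline ratio would still be close enough for planning culture volumes.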